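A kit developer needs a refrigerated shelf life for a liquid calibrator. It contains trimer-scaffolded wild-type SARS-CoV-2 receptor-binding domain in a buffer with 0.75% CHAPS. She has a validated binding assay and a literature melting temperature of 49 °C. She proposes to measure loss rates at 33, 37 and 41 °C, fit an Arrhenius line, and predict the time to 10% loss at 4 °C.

An observed loss rate combines two populations: k = (1 − f)kF + f·kU, where f is the unfolded fraction and kF and kU are the folded and unfolded decay rates. Extrapolating ln k against reciprocal absolute temperature assumes one process dominates throughout. Crossing a melting transition undermines that assumption.

Her temperatures straddle one. Although the construct melts near 49 °C without detergent, its midpoint in this much CHAPS is approximately 37 °C, where f is one half. The resulting shelf life could be badly wrong.

She should first melt the actual calibrator and a detergent-free control, following tryptophan barycentric wavelength over 20–95 °C. This check matters because CHAPS is only the probable cause, and detergents stabilise some proteins while destabilising others.

Her warmest hold should precede the first transition's onset, 10–12 °C below its steepest point, so around 25 °C. She can add cooler holds, measure rates against −70 °C controls, and extrapolate. For first-order loss, shelf life is 0.105/k at 4 °C, subject to real-time confirmation.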